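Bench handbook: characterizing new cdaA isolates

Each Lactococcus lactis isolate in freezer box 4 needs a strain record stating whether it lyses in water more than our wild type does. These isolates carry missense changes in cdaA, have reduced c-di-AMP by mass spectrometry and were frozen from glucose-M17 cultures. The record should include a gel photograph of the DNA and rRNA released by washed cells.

1. Revive isolates and wild type in glucose-M17. It suits maintenance but can conceal fragility if used until harvest.
2. Transfer 1:100 into unsalted glucose-yeast extract broth and grow to OD600 0.5. This is the step that exposes the defect.
3. Add 0.05-0.2 M NaCl only to duplicate rescue cultures, since its protection outlasts washing.
4. Wash, suspend in water, centrifuge within a minute and load equal supernatant volumes, so that lanes are comparable.
5. Before recording "stable," examine the washes and test another medium, because cells may lyse early and few alleles have been characterized.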